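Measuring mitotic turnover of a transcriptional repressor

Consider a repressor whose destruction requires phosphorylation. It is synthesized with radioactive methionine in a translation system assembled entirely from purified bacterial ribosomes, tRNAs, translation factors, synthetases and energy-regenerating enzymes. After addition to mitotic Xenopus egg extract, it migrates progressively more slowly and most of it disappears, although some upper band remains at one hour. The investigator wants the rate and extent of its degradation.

A persistent upper band calls for caution when the substrate comes from reticulocyte lysate. Kinases in that lysate can phosphorylate it beforehand, helping it reach a protected, hyperphosphorylated state in the extract. That effect, known from just one protein, is checked by comparing untreated substrate with a portion exposed to immobilized alkaline phosphatase and then desalted.

Here, however, the repressor was made from purified components that include no protein kinases. It enters the extract unphosphorylated, so pretreatment would have nothing to remove. The ordinary assay is appropriate.

1. Remove free methionine on a desalting spin column with a cutoff near 6 kDa, equilibrated in 20 mM Tris-HCl, pH 7.5.
2. Mix 2 µL of substrate with 18 µL of mitotic extract at 25°C. Set up interphase and proteasome-inhibited reactions with the same input.
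3. Transfer 2 µL into gel sample buffer immediately and at intervals for about an hour.
4. Resolve the samples and quantify every form of the repressor, subtracting background. Measuring only the starting band would confuse a mobility shift with destruction.
5. Calculate the fraction remaining as the summed signal at each time divided by the summed signal at time zero. Report the rate of decline and the final level. One minus the final level is the fraction degraded within the hour.
6. Immunoprecipitate the shifted protein and apply lambda phosphatase to confirm that phosphorylation explains its mobility.

Repeat the measurement with independent extracts, because a defined translation system does not eliminate differences between batches of eggs. Keep calcium and EGTA uniform as well. Calcium too low to trigger cyclin B destruction can still speed the loss of a substrate.

The remaining upper band can then be reported as material that was modified in the extract and survived the incubation. Whether the same happens in cells is a separate question.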